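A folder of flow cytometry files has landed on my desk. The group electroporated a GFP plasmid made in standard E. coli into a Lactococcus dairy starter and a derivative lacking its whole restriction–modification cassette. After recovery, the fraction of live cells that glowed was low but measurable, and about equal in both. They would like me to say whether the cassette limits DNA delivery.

Most people would divide one fluorescent fraction by the other and dismiss the cassette. Yet without its methyltransferase, cells may express a previously silent nuclease that destroys methylated plasmid, hiding the benefit of deletion. That possibility is little studied, so I should test it.

I will request an endonuclease-only knockout and divide its positive fraction by the starter's, using equal doses of unprotected plasmid. The cassette deletion gets DNA from itself, the starter and E. coli. If its own works best, and adding back the methyltransferase narrows the gap while empty vector does not, one barrier probably replaced another.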